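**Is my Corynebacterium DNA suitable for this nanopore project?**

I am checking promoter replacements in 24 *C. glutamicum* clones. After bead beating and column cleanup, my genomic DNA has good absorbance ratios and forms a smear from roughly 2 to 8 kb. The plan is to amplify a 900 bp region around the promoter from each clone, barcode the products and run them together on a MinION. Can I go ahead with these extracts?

Smears like yours arise because the collisions that crack the cells also break their chromosomes at scattered positions. That matters when you sequence genomic DNA directly and need molecules near 20 kb. For that purpose, this detergent-resistant species can be opened with Zymolyase, a yeast glucanase preparation that also contains protease, together with mixed detergents and DTT.

Your sequencer, however, will receive 900 bp PCR products. Templates several kilobases long contain plenty of intact copies of that region, so your extracts are suitable as they are.

Use a few nanograms of each with a high-fidelity polymerase, and include the parental strain and a no-template control. Check that each clone gives a single band of the expected size, then clean up and quantify the products. Barcode them, pool equal molar amounts and follow the standard amplicon library protocol. Finally, compare each clone's consensus with the intended promoter sequence. Your primers set the read length here, so longer genomic DNA would bring no benefit.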